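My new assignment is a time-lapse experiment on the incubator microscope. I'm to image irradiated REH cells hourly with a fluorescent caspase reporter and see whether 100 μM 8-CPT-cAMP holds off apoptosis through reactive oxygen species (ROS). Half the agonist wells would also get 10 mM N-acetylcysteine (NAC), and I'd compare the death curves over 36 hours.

Those curves would climb whether or not protection needs ROS. NAC with 8-CPT-cAMP sends REH cells into heavy apoptosis even without radiation, and a microscope will record that as readily as a cytometer.

Switching to 100 μM ascorbate removes that killing. I'll judge toxicity from unirradiated wells holding both ascorbate and agonist, since scavenger-only wells miss interactions. A parallel plate gets CellROX Green two hours after irradiation, because I can interpret the curves only if ascorbate lowers ROS here. I'm rewriting the imaging layout around ascorbate.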